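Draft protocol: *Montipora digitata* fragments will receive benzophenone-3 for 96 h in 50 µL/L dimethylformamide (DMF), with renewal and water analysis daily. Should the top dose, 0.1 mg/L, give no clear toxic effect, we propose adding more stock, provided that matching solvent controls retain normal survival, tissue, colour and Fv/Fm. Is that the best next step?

Comments: Unnoticed loss of compound is the obvious worry, but daily analysis covers that. The weakness is that an additive is approved whenever selected outcomes fail to appear, although real effects needn't produce them. Bacteria that survive ampicillin can similarly be counted as dead because they fail to grow on agar.

Here the controls would keep passing as the solvent rose, and its stress would go unreported. DMF can make this coral eject its digestive filaments below the customary 100 µL/L, for unknown reasons, while the listed measures remain normal at 1,500 µL/L. Even the starting dose is suspect. Revise as follows.

1. Stir excess compound in seawater, in glass, for at least 48 h.
2. Settle for an hour and collect the central 80%.
3. Use this as the highest treatment, dilute with seawater, and keep measuring concentrations.
4. If DMF is indispensable, aim for 6 µL/L or less throughout, and score filament ejection in seawater and solvent controls. Reduce it further if solvent controls eject more often.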